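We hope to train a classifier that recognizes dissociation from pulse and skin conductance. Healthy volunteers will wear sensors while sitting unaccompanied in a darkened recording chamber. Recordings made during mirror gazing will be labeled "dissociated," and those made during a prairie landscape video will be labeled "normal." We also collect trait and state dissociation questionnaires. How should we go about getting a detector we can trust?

Start with your "normal" label. Simply watching landscapes alone in near darkness can bring on depersonalization/derealization in anyone of average or higher trait dissociation. Your detector would be taught to call mild dissociation normal.

Record that class while volunteers read a neutral factual article, with chamber, illumination and length unchanged, and leave the prairie recordings out of training. Reading has had little validation, so check both labels against before-and-after depersonalization/derealization ratings. Absorption cannot settle the labels, because readers get absorbed too. Finally, test whether predictions track reported detachment within each activity.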